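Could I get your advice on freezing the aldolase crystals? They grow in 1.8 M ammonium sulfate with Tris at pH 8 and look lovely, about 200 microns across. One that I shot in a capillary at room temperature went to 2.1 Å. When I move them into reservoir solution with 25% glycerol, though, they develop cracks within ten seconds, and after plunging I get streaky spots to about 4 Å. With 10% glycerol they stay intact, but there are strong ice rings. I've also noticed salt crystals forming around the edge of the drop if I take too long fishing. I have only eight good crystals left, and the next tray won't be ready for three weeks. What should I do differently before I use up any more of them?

I'd switch from glycerol to sodium malonate, which often suits crystals grown in ammonium sulfate and cryoprotects at high concentration. Your 2.1 Å capillary shot shows that the crystals are good, and cracking before the plunge points to osmotic shock, probably made worse by the drop drying out.

Before touching another crystal, freeze and shoot loops of the candidate solutions alone to find the lowest concentration that gives no ice rings. Try 2.0, 2.5 and 3.0 M malonate, matched to your drop's pH and containing the same Tris. Move one crystal through 25, 50, 75 and 100% mixtures of the winner with reservoir, allowing about 30 seconds each. Exchanging liquid around the crystal is gentler than looping it between drops.

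My second choice is oil, which avoids the osmotic change altogether. Draw the crystal through Paratone-N or perfluoropolyether until almost no mother liquor clings to it, then plunge. If that fails, try about 2 M lithium sulfate, or step up to 25% sucrose or glycerol in 5% increments. Make these up with the full 1.8 M ammonium sulfate, because simply adding glycerol to reservoir dilutes it to 1.35 M, which could itself explain the damage.

To stop the salt crystals, cover the drop with paraffin oil as soon as you open it, or add a few microlitres of reservoir and work beside damp tissue. Use a loop just larger than the crystal, and blow the cold gas off the nitrogen before plunging quickly.

Practise on any ugly crystals, then spend one good one on malonate and one on oil, and shoot both before going further. If a treated crystal looks intact, a room temperature image will separate soaking damage from cooling damage. Keep at least three back, since you could collect a full room temperature dataset from them in capillaries at low dose. Meanwhile, set up some drops with 5 to 10% glycerol or with malonate as the precipitant.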